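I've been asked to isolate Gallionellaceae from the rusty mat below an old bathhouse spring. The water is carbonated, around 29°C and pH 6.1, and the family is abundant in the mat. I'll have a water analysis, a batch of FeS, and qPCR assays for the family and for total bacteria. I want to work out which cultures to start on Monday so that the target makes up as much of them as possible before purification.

My reflex would be semisolid gradient tubes, but then over nine tenths of the bacterial 16S copies would belong to things I have to remove. Liquid over a flat plug does better. Liquid over a plug with an FeS-free shelf beside it does best, giving a large Gallionellaceae majority from dilute inocula. Access to oxygen for settled cells is the likely reason it beats the flat plug, though distance from sulfide could be the explanation instead. Neither possibility changes my preparation.

Before sampling, I'll use the water analysis to copy the spring's Na, K, Mg, Ca, inorganic carbon and pH, supplying ammonium at 0.19 mM and phosphate at 0.29 mM. In shelf tubes that enriches better than modified Wolfe's mineral medium.

I'll pour three layers in 10 mL screw-cap tubes. The bottom is 1–2 mL of medium gelled with 0.5% agarose. The plug is equal parts FeS suspension and medium, autoclaved with 1.3% agarose, of which 0.5–0.8 mL sets on one side while the tube leans at roughly 45°. Some base has to stay bare. The top is 4.0 mL of agarose-free medium. Ordinary air in the headspace will do, putting about 75 µM oxygen at the shelf.

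On Monday I'll add 100 µL of mat at 10^-4, 10^-5 or 10^-6 and incubate at 29°C. Fourteen days later I'll collect precipitate from each shelf and get the family's share by qPCR. I should expect a minority at 10^-4, so I can't skip the higher dilutions.

The best tube will go through three or four successive dilution series, each reaching 10^-7. Even a pure culture may not be the mat's most abundant lineage, so besides checking purity I'll sequence its 16S gene and compare it with the mat's. I'll pour shelf tubes and freeze some mat for that comparison.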